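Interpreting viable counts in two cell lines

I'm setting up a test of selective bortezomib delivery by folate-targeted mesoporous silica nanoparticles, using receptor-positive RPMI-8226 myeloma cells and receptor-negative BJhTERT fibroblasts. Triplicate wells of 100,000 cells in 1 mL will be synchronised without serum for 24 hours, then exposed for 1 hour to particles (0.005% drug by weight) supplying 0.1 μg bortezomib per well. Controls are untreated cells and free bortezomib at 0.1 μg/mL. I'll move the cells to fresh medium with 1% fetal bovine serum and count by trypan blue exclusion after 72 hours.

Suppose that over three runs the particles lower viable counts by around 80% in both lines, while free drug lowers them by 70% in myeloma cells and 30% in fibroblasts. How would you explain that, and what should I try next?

The likeliest explanation is toxicity from the silica carrier itself. At 0.005% loading, supplying 0.1 μg of bortezomib takes 2 mg of particles per mL, roughly twenty times the 100 μg/mL or so that cells commonly tolerate. That much silica can damage membranes within an hour, and settled particles will persist through the medium change. Equal losses in both lines fit this, especially as the fibroblasts lack the receptor and respond weakly to free drug.

Next, titrate drug-free folate particles up to 2 mg/mL in both lines. Raise loading to around 0.5–1%, so the same dose needs only 10–20 μg/mL, then retest selectivity with and without competing free folate.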